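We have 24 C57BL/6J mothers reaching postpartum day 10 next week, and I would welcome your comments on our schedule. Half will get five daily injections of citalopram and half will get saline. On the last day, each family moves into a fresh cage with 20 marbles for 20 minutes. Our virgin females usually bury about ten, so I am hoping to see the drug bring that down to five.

The whole family is going into the test cage. With pups present, dams bury about one marble, even in fresh cages, leaving citalopram nothing to reduce.

Test each mother alone after 30 minutes of acclimation, with her litter kept warm in another room. First confirm that untreated, separated dams bury well above two, since the evidence here is limited, and plan from their counts.

Your virgins predict neither baseline nor dose. Five days of citalopram at 5 mg/kg/day intraperitoneally can nearly abolish burying in separated dams without affecting virgins.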